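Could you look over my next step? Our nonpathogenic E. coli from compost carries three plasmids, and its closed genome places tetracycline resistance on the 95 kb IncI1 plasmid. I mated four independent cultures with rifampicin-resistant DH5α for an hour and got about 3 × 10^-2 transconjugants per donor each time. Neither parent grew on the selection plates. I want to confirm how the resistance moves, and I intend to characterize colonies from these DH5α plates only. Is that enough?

Yes, go ahead with DH5α. A single recipient can mislead when transfer is around 10^-7 per donor or lower. Selection may then recover rare fusions or transpositions, and different recipients can yield different products. Your frequency of 3 × 10^-2 is more than five orders of magnitude higher and points to ordinary conjugation, so the usual workup fits.

1. Pick about 30 colonies, spread over the four matings, and purify them on selective plates. Confirm that they are DH5α. With 29 independent colonies, you have a 95% chance of seeing a class that makes up 10% of the transconjugants in this strain.

2. Test each by PCR for the resistance gene and all three replicons, with both parents as controls. A second replicon may simply mean that another plasmid came along.

3. Compare plasmid sizes and restriction patterns from a few representatives with the donor's, or align long reads to your genome. You are looking for the same 95 kb molecule with the gene in the same place.

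4. Take a transconjugant containing only that plasmid and mate it with a plasmid-free DH5α derivative bearing a different counterselection marker. Efficient onward transfer shows that the other donor plasmids are unnecessary. If nothing transfers, record the detection limit and investigate a helper.

5. Report the frequency per donor for each culture, along with the recipient and mating conditions.

If the plasmid is unchanged and moves efficiently alone, you can conclude that the resistance travels on a self-transmissible IncI1 plasmid. Evidence for recipient effects is mixed across laboratories even for rare transfer, and steps 3 and 4 let you check that your case is the simple one. Only an unexpected result there would give you a reason to add recipient lineages.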